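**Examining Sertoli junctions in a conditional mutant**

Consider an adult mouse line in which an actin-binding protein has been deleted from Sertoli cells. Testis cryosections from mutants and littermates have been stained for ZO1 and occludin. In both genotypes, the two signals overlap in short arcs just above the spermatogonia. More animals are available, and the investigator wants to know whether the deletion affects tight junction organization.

These images establish basal position only. The junctional mesh lies parallel to the tubule wall, so cutting across it yields overlapping arcs even when it is badly fragmented. Continuity must be judged from the surface.

Tease tubules from fresh testes, fix them whole and stain for ZO1. Acquire confocal stacks through the near junctional layer and make maximum-intensity projections, omitting the far wall because its signal could fill gaps. In several regions per mouse, look for connected cell outlines or scattered fragments. Trust fragmentation only if littermate tubules processed alongside show a connected mesh.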